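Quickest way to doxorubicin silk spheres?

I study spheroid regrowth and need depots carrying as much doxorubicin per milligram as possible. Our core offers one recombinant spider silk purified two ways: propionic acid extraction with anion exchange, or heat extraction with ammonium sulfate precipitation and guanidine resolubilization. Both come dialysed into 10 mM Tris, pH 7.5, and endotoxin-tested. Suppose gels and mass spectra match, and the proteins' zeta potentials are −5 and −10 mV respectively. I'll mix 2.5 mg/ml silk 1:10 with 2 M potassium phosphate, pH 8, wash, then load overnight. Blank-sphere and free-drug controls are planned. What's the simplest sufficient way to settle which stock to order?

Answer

Matching gels and mass spectra tell you that the chain is the same and intact, so degradation won't separate these stocks. Endotoxin has been tested, and your blank spheres cover carrier toxicity, so I wouldn't spend more effort there either.

The tempting shortcut is to order the −10 mV stock, because doxorubicin is mostly cationic at this pH. But that measurement describes dissolved protein. To predict capacity, the difference would have to survive salting out and washing, then govern uptake throughout the particle. Doxorubicin also binds hydrophobically and stacks on itself, so packing and access to the interior matter. Acid extraction and heat followed by guanidine can leave different conformations and small aggregates, which dialysis need not erase and denaturing gels won't reveal. Those could nucleate quite different spheres in 2 M phosphate. A gap of 5 mV is too weak a basis for ranking them, and matching spectra don't make them interchangeable.

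That leaves measuring loading itself, which takes one overnight incubation. The readout could still hide a difference, because if you offer little drug and both preparations take nearly all of it, they will tie regardless of capacity. Disappearance from the supernatant can also flatter them, since doxorubicin sticks to tubes and can aggregate in residual phosphate. Use absorbance on diluted samples, as its fluorescence quenches at high concentration.

I would ask the core for a small aliquot of each, make three little batches per stock by your exact protocol, and load them side by side. Offer enough drug that a substantial share remains dissolved in the morning, and carry a silk-free tube through to correct for losses. Calculate drug retained after your usual rinse per milligram of recovered spheres, since precipitation yields may differ. Order the higher loader, or the cheaper stock if the gap is within batch scatter. I couldn't call the winner beforehand, but this comparison is very likely to catch any difference worth paying for.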